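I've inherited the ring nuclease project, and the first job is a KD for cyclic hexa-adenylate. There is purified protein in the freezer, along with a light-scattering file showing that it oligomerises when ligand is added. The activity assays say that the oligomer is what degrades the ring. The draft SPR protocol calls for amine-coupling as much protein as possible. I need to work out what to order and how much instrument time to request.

If I pack the chip, I may be building working enzyme on it. My instinct says oligomers should trap the ring and exaggerate affinity, but I can't assume any such gain. Cut rings will wash away, and I'd record that as a fast off-rate. For a tight binder, my KD could come out tens of times too high.

So I need time for six surfaces, halving the protein from 1 µM to around 30 nM. I'll estimate each maximum signal as immobilised RU times ligand mass over protein mass.

I'll also order an uncleavable ring, fully 2′-fluoro provided this enzyme uses the 2′-OH, and test its survival with the protein by HPLC. Both rings go over every surface.

Then I'll plot KD against loading. I'm looking for the native value to sink to a floor on sparse surfaces and meet a flat analogue line. That floor is my answer. If I never reach it, I can only claim an upper bound. Little is known about how widely this happens, so I won't borrow a correction factor.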